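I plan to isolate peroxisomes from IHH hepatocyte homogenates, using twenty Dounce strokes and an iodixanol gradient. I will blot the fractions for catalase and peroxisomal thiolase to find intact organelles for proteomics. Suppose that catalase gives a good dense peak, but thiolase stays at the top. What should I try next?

Judging a preparation by its contents assumes that those contents were inside to begin with. If the source cells cannot deliver a protein, its absence will look like damage during handling.

Thiolase can leak from peroxisomes, but IHH cells lack PEX7, the receptor that imports it and other proteins bearing the PTS2 signal. Catalase takes the separate PTS1 route and gets in. You could spend weeks on gentler homogenization and still collect organelles missing enzymes for α-oxidation and plasmalogen synthesis.

Before changing the gradient, blot whole-cell lysates of IHH and HepG2 for thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so protein that entered and then leaked will be of mature size. Finding only the larger precursors indicates failed import. Confirm by staining unbroken cells, expecting punctate catalase and diffuse thiolase. Unless your stock proves competent, isolate the peroxisomes from HepG2, or from control skin fibroblasts if ether lipid synthesis matters.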